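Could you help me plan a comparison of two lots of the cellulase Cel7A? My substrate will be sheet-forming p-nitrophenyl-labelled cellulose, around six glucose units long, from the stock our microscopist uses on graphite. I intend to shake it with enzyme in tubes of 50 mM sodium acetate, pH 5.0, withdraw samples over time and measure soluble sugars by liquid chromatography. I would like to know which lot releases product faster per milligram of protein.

Your tube assay is suitable as it stands. The choice of support matters when these chains are dried, rehydrated and measured by liquid atomic force microscopy. There, graphite gives poorly tracked round features, while mica gives measurable sheets of similar height. Your substrate stays in suspension and your signal comes from dissolved products, so neither a support nor a scanning tip enters the result.

1. Measure the protein concentration of both enzyme lots by the same method, since any error here goes directly into the comparison.

2. Mix one substrate stock thoroughly and dispense equal portions, remixing as you go. Settling would otherwise give the tubes different amounts of cellulose.

3. Prepare replicate tubes for each lot, along with the usual substrate-only and enzyme-only controls. Bring everything to the same temperature.

4. Start the reactions with equal masses of enzyme. Keep the volume and shaking the same throughout.

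5. Withdraw well-mixed samples at the start and at several early times. Stop each promptly with your normal quench, treating controls identically.

6. Spin down the remaining solid and analyse the clear liquid. Quantify glucose, cellobiose and any other products you include against their own standards, and correct for dilution and control signals.

7. Plot the amount of product against time and fit the early, approximately straight portion. If the curves bend throughout, compare product released over the same short interval and call it an average rate.

8. Divide the rate in micromoles per minute by the milligrams of enzyme in the reaction. Use the same definition of product for both lots.

Run the two lots side by side, and report their specific activities with the spread between replicates and the assay conditions.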